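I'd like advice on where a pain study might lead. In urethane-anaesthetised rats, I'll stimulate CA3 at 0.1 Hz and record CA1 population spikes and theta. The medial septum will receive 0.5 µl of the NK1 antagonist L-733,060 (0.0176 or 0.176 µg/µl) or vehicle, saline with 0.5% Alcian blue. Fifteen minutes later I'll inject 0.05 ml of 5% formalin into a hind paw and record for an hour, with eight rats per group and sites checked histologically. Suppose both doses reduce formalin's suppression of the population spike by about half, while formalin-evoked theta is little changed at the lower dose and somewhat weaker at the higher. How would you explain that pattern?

My first thought is whether the antagonist could simply be depressing the septum. The solutions are roughly 40 and 400 µM before dilution in tissue, and NK1 antagonists can affect ion channels at such concentrations. But theta depends on the medial septum, so general depression strong enough to halve the spike response should also weaken theta. Its preservation at the lower dose argues against that. I would also expect nonspecific depression to grow with a tenfold dose increase, whereas the effect on the spike stays level.

I am less sure about the weaker theta at the higher dose. It could reflect fuller NK1 blockade, wider spread or some off-target action, but the lower-dose result stands whichever applies.

I would therefore read the pattern as formalin recruiting septal NK1 receptors, probably through substance P release, which contribute to suppressing CA1 pyramidal cell excitability through septohippocampal projections. That contribution seems close to maximally blocked at the lower dose, with the remaining half probably carried by other transmitters or by tissue beyond the injection. Theta activation depends less on NK1 signalling, presumably because other ascending inputs sustain it, so the two responses to formalin are partly separable. Whether this pathway changes pain behaviour would be the next question, in awake animals.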